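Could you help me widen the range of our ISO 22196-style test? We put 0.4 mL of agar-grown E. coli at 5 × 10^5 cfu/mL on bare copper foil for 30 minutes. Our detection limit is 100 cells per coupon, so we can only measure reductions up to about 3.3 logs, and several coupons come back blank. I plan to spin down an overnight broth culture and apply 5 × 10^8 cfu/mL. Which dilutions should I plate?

Change one part of that plan first: harvest the extra cells from agar. Broth-grown cells withstand copper better, which would alter your result much more than the density itself is likely to.

Resuspend in 1/500 nutrient broth and stay at 30 minutes. Do not lengthen the exposure to compensate for cells binding copper. That reasoning predicts a collapse in killing, whereas on the metal the log reduction tends to hold from 10^5 to 10^9 cfu/mL.

You will load 2 × 10^8 cells, extending your range to about 6.3 logs. Survivors equal that load × 10^(−R), so an R of 3 to 4 leaves 200,000 to 20,000. Recover in 10 mL of full-strength nutrient broth and plate 0.1 mL undiluted, at 1:10 and at 1:100. Calculate R = log10(control count / copper count) from equally incubated inert coupons.

Findings elsewhere are mixed, so include your old density and an intermediate one in each run, with three independent cultures. Check that the confidence interval for R's slope against log10 density excludes any important change, and report the heavier inoculum as a modification.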